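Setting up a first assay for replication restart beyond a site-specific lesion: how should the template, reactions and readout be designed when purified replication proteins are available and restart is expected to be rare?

I'd use radiolabelled replication and alkaline gels, which separate stalled, restarted and full-length strands.

1. Build a linear template of about 8 kb with one origin near an end and a leading-strand lesion 3 kb away. Stagger three unique restriction sites about 20 to 85 nt beyond it. Purify fully ligated molecules, since nicks can mimic restart.
2. Compare damaged and undamaged templates, with and without the candidate restart protein and origin firing. Sample over 5 to 60 minutes, titrating primase and single-strand binding protein, which compete.
3. Run 0.7% alkaline agarose, expecting a 3 kb stall and restart products up to 5 kb. Omit ligase to keep Okazaki fragments short.

Normalise signals for length and express restart relative to stalling. An oligo that primes just beyond the lesion makes a useful positive control. If background hides restart, blot unlabelled reactions with a downstream, strand-specific probe. Alternatively, digest at the staggered sites, which single-stranded restart gaps protect, and run resistant full-length DNA in a denaturing second dimension. Lagging-strand daughters can survive the nearest cut, so add the farther enzymes until Okazaki fragments vanish while stall and restart strands remain. These distances are starting points from yeast, and shorter gaps are lost.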